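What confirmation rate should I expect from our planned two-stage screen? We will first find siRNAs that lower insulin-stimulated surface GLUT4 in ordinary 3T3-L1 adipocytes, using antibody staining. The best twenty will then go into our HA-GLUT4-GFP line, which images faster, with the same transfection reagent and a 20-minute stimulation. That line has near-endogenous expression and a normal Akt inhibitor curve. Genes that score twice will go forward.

Between stages you swap the molecule of interest for a surrogate, and give the surrogate a veto. Its record with an acute drug doesn't tell you how it responds to days of gene depletion. Whenever a confirming assay is less responsive than the discovery assay, true findings get thrown out as irreproducible.

I can't give you a percentage, but the rate could be low even if all twenty hits are real. A GLUT4 reporter with normal expression, localisation and inhibitor sensitivity can largely overlook knockdowns that alter the endogenous transporter. The evidence is limited to one line, the cause is unresolved, and not every response is blunted, so I can't predict which genes you would lose.

Qualify the second stage before using it. Transfect both lines side by side with about ten siRNAs, including Rab10, Stx16, Trarg1, Stx6 and Vps45, and verify comparable depletion. Stimulate with 0, 1 and 100 nM insulin in bicarbonate-buffered medium, and co-stain surface transferrin receptor. Normalise to non-targeting wells and plot reporter-line responses against parental responses. You want a slope near one, with scatter explained by replicate noise. A flat GLUT4 slope beside a receptor slope near one points to the reporter. In that case, confirm your twenty with independent siRNAs in parental cells.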